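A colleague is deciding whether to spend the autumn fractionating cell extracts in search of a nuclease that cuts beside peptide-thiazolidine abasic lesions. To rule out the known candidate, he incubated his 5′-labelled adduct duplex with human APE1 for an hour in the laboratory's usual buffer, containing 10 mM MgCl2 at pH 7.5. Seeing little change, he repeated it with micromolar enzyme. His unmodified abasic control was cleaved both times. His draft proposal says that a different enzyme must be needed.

The proposal should wait, because APE1 has not been excluded. His control proves that the enzyme is active on ordinary abasic sites, but both attempts used a magnesium concentration that suppresses adduct incision. With a hundredfold less magnesium and slightly lower pH, around 20 nM enzyme can be enough. He risks spending months purifying APE1.

I would ask for a side-by-side repeat in 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2 and in 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, each containing 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Changing pH alone will not rescue it. He must also account for stock EDTA, which could remove the little magnesium present.

Because the adduct reverts faster once paired, the substrate should be annealed just beforehand, using 60 fmol of labelled strand and 200 fmol of complement per 10 µl for ten minutes at 4°C. He should cover 0.1 to roughly 600 nM APE1 at 30°C and stop aliquots at 0, 5, 10, 20, 30 and 40 minutes. Where extra enzyme stops helping, he should wait longer, as a step after binding seems to set the pace.

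After 20% urea-PAGE, the quantity to follow is the adduct's share of lane signal. Product alone would mislead, since any free abasic DNA contributes to it. The natural log of the fraction remaining falls with slope −k, giving a half-life of 0.693/k, with early and late phases fitted apart.

He should keep his abasic control and add undamaged DNA, an enzyme-free low-magnesium incubation, and APE1 with 10 mM EDTA in place of magnesium. A 3′-labelled repeat must then show a downstream fragment slowed by the attached peptide, to exclude reversion and exonuclease stalling.

If that fragment accompanies adduct loss above the controls, he should record APE1 as active in that buffer and revise his premise, although repair in cells would remain unproven. Only failure in both buffers, with ample enzyme and time and a cleaved abasic control, would justify ruling it out.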